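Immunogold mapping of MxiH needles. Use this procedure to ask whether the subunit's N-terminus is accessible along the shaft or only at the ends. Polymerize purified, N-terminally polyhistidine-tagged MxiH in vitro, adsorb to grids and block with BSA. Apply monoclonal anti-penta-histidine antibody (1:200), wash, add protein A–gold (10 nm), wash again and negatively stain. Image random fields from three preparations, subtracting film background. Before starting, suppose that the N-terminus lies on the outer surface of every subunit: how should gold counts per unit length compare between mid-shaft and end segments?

The starting point is the density of epitopes. A helical needle repeats the same subunit arrangement along its length, with roughly two subunits per nanometre. If every N-terminus faces outward, equal lengths of shaft and end carry essentially equal numbers of tags. Antibodies and 10 nm gold are too bulky to occupy them all, and the side against the film is hidden, but both limits apply along the whole needle.

One possible distortion is that terminal subunits have fewer neighbours and can be approached from more directions. For this to mimic end-only exposure, tags on the shaft would have to be almost unavailable to antibody. That is unlikely for a flexible histidine tag extending from an outward-facing terminus, particularly with so many copies that only a small fraction need bind. The extra access could add an occasional particle at a tip. Because the antibody and protein A can hold gold roughly 15 to 20 nm from its epitope, end segments should be longer than this, for example 50 nm.

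A second concern is that common anti-penta-histidine monoclonals are mouse IgG1, which protein A binds relatively weakly. This could reduce labelling, but it would do so equally at the shaft and ends. It would defeat the comparison only if counts fell to the film background, which would be evident, and the dense array of epitopes works against that. A mildly alkaline buffer or a rabbit anti-mouse bridging antibody would strengthen a weak signal.

The expected result is therefore gold scattered along the full length of the needles, with background-subtracted counts per unit length about equal in mid-shaft and end segments. The ratio should be near one, perhaps with a slight excess at the tips. On long needles most particles will lie on the shaft, whereas end-only accessibility would leave the mid-shaft at background.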